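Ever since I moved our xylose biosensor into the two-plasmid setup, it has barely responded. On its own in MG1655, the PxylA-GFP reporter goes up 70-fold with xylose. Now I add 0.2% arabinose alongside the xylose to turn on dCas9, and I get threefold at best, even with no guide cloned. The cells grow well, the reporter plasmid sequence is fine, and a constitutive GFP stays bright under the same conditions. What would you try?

The likeliest culprit is the arabinose itself. E. coli uses it before xylose, and arabinose-bound AraC represses xylose promoters, including PxylA. I would first leave it out, since uninduced pBAD may leak enough dCas9 for strong knockdown.

Test the reporter-only and two-plasmid strains with xylose, each with and without 0.2% arabinose. Leak varies with copy number, strain and medium, so also include a strain with a strong guide.

- If arabinose suppresses the reporter-only strain, omit it as long as the guide still works. If knockdown is too weak, titrate up from very low doses, keeping only those that preserve the no-guide xylose response, or preinduce and wash before adding xylose, checking that knockdown holds. If that fails or you need timed knockdown, move dCas9 to a tight aTc-inducible promoter, starting around 10 to 100 ng/mL.
- If the two-plasmid strain fails even without arabinose, check plasmid compatibility and reporter copy number.
- If only the induced two-plasmid strain fails, try the backbone without dCas9 to distinguish extra AraC from a dCas9 effect.

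Deleting araBAD won't relieve this repression, because the arabinose would persist and keep AraC active.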